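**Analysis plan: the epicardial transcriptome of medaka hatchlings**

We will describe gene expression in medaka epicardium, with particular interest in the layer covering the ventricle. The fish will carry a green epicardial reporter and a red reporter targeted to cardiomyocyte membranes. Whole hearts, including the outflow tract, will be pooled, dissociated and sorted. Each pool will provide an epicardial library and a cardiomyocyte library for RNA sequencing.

Before fixing any gate, we will examine intact hatchling hearts by confocal microscopy and record whether epicardial cells show red signal, and in which region. In larval zebrafish, some ventricular epicardial cells weakly display a myocardial membrane reporter, so routine removal of double positives loses ventricular cells and probably enriches for outflow tract. Whether medaka behave similarly is unknown.

Non-fluorescent and single-colour hearts will define the thresholds, and we will inspect red intensity across all live green singlets. Cardiomyocytes will be defined as red only.

Admitting double positives could introduce muscle RNA, and its effect on yield and purity has not been established. We will therefore compare the fractions for epicardial markers, such as the medaka counterparts of wt1a and aldh1a2, and for titin and cardiac myosin transcripts. This comparison can reveal only gross contamination.

If the imaged epicardium lacks red signal and double-positive singlets are rare, we will collect green-only cells. If ventricular epicardium shows the signal, we will include double-positive singlets in the epicardial libraries.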